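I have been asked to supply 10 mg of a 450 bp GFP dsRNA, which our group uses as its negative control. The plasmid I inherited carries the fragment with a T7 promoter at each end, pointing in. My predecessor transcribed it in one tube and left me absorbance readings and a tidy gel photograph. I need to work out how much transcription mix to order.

Simply scaling up those readings would have me buying several times more reagent than necessary. In vitro, inward-facing promoters give roughly a third to a seventh of what outward-facing ones do, probably because opposing polymerases obstruct each other. For 10 mg, recloning is worthwhile.

Each promoter needs its own target, so my insert will read: three leftward terminators, GFP fragment, leftward T7 promoter, 225 bp spacer, rightward T7 promoter, GFP fragment, three rightward terminators. Both fragments must have sense on top, or I will make the same strand twice. I must confirm that both survive cloning.

I will linearize in the backbone, transcribe 250 fmol per 20 µL for two hours at 37°C, and add DNase and RNase T1 before purifying. Terminators should give fewer apparent multimers than run-off, provided I trim their tails.

My yield in µg is then A260 × 46.5 × dilution factor × volume in mL. The evidence covers few targets, so I will base the order on my own pilot, counting only the fraction that runs full length on a native gel.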